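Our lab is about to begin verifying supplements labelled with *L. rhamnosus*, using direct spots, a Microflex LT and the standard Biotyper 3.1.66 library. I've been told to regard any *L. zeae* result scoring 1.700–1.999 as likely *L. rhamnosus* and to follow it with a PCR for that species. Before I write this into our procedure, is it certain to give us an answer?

It will settle nearly all of them, and you can write it in now. Under your conditions, a portion of *L. rhamnosus* isolates do come out as low-scoring *L. zeae*, with no *L. rhamnosus* in the best matches. The PrI/RhaII primers amplify the former species and not the latter, so the test works regardless of why the spectrum was mismatched. Without it, you are left with a wrong species or a genus that cannot verify the label.

A positive is not guaranteed for every colony. An occasional negative with amplifiable DNA needs testing for *L. casei* and *L. paracasei*, and might be genuine *L. zeae*.

Have your procedure specify 72 h of anaerobic growth on MRS at 37°C, an hour's lysozyme and mutanolysin treatment at 37°C, and DNA extraction. Follow the primers' published magnesium and cycling conditions, carry both controls, and read a 1.2% agarose gel. Leave out 16S sequencing, which discriminates poorly here. Make PrI/RhaII the first follow-up, and report its positives as *L. rhamnosus* with a second species-specific PCR as confirmation.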